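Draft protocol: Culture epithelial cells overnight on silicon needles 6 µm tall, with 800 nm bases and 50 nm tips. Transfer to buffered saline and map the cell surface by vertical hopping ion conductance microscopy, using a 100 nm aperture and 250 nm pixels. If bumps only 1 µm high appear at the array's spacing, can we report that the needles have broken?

Comments: This treats the highest point detected as the top of the object. A probe that stops on a signal threshold may overlook a thin, steep projection and report the broader material around it.

A tip protruding through the membrane would have walls under 4° from vertical, and would probably block too little current. You would record just the surrounding membrane, and might call an intact needle broken.

Vertical scans can omit sharp tips entirely, so short bumps fit either explanation. To distinguish them:

1. Tilt the pipette and hopping axis to 33° above the substrate, with hops comfortably exceeding 11 µm.
2. Confirm that known, bare needles register, since no reliable angle limit exists.
3. Rescan the bumps and rotate into substrate coordinates. Protruding tips should add height.
4. Verify any apparent breakage by electron microscopy.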